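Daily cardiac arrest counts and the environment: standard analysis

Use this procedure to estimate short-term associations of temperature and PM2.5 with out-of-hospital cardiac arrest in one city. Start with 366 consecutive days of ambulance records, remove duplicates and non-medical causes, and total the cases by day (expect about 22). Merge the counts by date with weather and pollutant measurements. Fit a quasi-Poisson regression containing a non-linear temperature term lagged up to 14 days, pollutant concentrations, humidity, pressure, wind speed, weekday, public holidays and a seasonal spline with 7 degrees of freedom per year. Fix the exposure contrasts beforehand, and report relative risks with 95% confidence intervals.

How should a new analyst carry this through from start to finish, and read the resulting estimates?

My materials here are records, so I ask what each routine step does to them besides its intended job. Removing duplicates could delete different patients, so I would match on incident and patient identifiers. Excluding non-medical causes defines the outcome, so I would keep that rule constant. Totalling and merging could shift dates or turn a recording outage into a zero. Those errors would need to be frequent or tied to weather to matter, and a plot of the counts and a calendar check should expose them.

Lagging also discards the first 14 days unless I obtain earlier weather. That is only about 4% of the data and is easily avoided.

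The adjustments remove signal along with confounding. Seven degrees of freedom absorb changes over roughly two months or longer, but leave the daily and weekly swings I need. Wind, humidity and pressure take up some PM2.5 variation, which mainly costs precision. With about 8,000 cases, I would roughly expect an interval of several percent either way per interquartile increase, so a small real effect could remain uncertain.

I would therefore follow the procedure as written. After cleaning and merging, I would fix the contrasts, such as the 2.5th and 97.5th temperature percentiles against the median, and 10 µg/m³ of PM2.5 averaged over the same and previous day. I would fit the model with a distributed-lag non-linear temperature term, inspect dispersion and residual autocorrelation, and check stability with slightly different splines and lags. Then I would exponentiate each contrast and its limits, reporting temperature effects accumulated over lags 0 to 14. A relative risk of 1.02 means 2% more arrests, or about 0.4 per day, with the other terms held constant. I would read these as short-term population associations for this city, and an interval spanning 1 as inconclusive about small effects.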